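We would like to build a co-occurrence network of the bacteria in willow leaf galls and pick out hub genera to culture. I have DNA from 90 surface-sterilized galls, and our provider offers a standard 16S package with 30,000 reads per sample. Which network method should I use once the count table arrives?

Such tables arise from PCR in which plant organelle genes vastly outnumber bacterial ones, potentially leaving too few counts for any network. First sequence a pilot with chloroplast-discriminating V5–V7 primers (799F/1193R), removing the longer mitochondrial band. Outcomes vary between labs, from negligible host to over 90%, so classify your reads. If willow still dominates, add host-matched blocking oligos with 3′ C3 spacers to the first PCR, targeting the rRNA genes of whichever organelles appear. Blocking both can enrich gall bacteria roughly twentyfold. Check gains and lost taxa against unblocked libraries before building networks.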